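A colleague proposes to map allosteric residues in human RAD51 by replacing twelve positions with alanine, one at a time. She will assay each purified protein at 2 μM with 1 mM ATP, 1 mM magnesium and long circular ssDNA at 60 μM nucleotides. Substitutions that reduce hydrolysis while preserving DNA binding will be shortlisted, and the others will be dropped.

The DNA concentration is the main thing to change. Her recipe supplies 30 nucleotides per protomer, and in this system surplus ssDNA pulls the wild-type rate down from its peak. That is enough to conceal a nearly twofold turnover defect in one variant, and there may be others. She risks discarding the very residues she wants to find.

I would revise the work as follows.

1. Screen at 6 μM nucleotides, keeping protein at 2 μM, so that there are 3 nucleotides per protomer. Include wild type in every run.

2. Obtain kinetic constants at that ratio by varying ATP and fitting initial rates to the Michaelis–Menten equation. Turnover is Vmax divided by the protein concentration.

3. Before accepting any result at higher DNA, titrate that mutant beside wild type at 0, 1.5, 3, 6 and 30 nucleotides per protomer, with 2 μM protein and 1 mM ATP. Minimize and equalize the DNA storage buffer, and continue upward if rates have not stopped rising. A falling wild-type curve or a closing gap means she should compare at the wild-type optimum. A plateau with a steady gap permits excess DNA, for that mutant and range only.

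4. Test binding directly. If a slow mutant peaks alongside wild type and more DNA fails to restore full activity, poor binding is unlikely to explain its slowness. Her shortlist demands normal binding, however, and the peak could be insensitive to a moderate affinity loss. She should run gel shifts and score the protein concentration at which complexes form. Migration distance can mislead when surface charge changes, because a more negative variant can coat ssDNA and still run near the free band.

5. Measure strand exchange before describing any hit as defective in it, since slower hydrolysis can coexist with near-normal exchange.

I recommend going ahead with one tenth of the planned DNA and a gel shift for every candidate.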